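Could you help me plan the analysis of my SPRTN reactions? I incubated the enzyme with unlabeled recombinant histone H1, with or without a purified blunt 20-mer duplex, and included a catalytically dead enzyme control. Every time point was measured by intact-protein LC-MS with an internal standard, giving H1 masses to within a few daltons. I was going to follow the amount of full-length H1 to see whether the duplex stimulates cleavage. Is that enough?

Your measurement identifies full-length H1 by its mass, so your plan will work. Short blunt DNA mostly makes SPRTN shave roughly 2 kDa off the C-terminus. On blots, that product can merge with uncut H1, which is why gel assays benefit from a dye at that end. Your spectra readily distinguish the two without labeling.

Integrate the deconvoluted full-length peak, divide by the internal standard, and plot it against time. Check that shorter species appear as it declines. A faster decline than in both controls shows that the duplex stimulates SPRTN.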